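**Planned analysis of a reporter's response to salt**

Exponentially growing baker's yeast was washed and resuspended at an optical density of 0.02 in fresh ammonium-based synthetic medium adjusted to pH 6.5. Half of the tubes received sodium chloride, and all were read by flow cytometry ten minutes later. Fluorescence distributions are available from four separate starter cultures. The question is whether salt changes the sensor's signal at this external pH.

The comparison will use the nominal pH of 6.5. Over many hours of batch growth, ammonium consumption makes medium much more acidic, which is the reason to divide the nitrogen between ammonium sulfate and urea and buffer gently. So few cells consume almost no ammonium in ten minutes, however, and the standard medium is suitable here.

We will gate on single cells, subtract background, and take the median fluorescence of each tube. Salt-treated and untreated tubes will be paired by starter culture, and the mean log ratio will be presented with its 95% confidence interval.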